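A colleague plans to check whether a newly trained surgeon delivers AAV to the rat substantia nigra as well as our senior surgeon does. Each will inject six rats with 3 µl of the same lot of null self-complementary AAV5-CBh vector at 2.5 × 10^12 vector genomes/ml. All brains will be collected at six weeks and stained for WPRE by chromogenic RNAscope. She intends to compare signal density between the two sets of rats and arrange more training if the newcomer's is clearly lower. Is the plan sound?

The thing to ask of a WPRE density comparison is whether anything besides delivery could separate the groups. That can happen when they receive different constructs. In rat midbrain at six weeks, a null AAV5-CBh vector carrying a constitutive transport element stains more weakly than its α-synuclein counterpart, even at 1.5 times the dose. The reason is unsettled, so a pale null in that pairing calls for checks of titer, spread and tissue vector DNA before anyone blames delivery.

Here, every rat receives one lot of one vector, at the same dose and for the same survival time. Whatever makes the null stain weakly applies equally to both surgeons. Density is therefore a reasonable way to compare their injections, and the work can follow the ordinary steps.

1. Assign rats to surgeons at random, and use identically handled aliquots with the same coordinates, needle type and infusion rate.
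2. Fix and section all brains alike, and select matching levels through the nigra.
3. Include both surgeons' sections in every staining run, along with positive and negative control probes, so that a weak run cannot pass for weak technique.
4. Code the slides, image them with fixed settings, and measure density within a consistently drawn nigral outline using one threshold.
5. Average the sections to obtain one value per rat. Compare the surgeons using those values, and report the difference with its confidence interval.
6. Inspect the needle track and the position of the signal in any low-scoring rat, since these help show what needs correcting.

Extra animals for vector DNA measurements are unnecessary, because there is no difference between constructs to untangle. She should go ahead as planned and treat clearly lower density in the newcomer's rats as a reason to work on injection technique.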